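When two mechanisms can each produce an effect, disabling one makes it look dispensable. The protein vinculin is fastened closed at two points and must open to form droplets with its partner, talin. Undo one fastening and the solution stays as clear as if nothing had been altered.

Likewise, deleting a plant virus gene can leave aphids equally stunted on certain mutant host plants. The cause appears to shift from toxicity to reluctance to feed, which no balance can detect. Both measurements register the outcome while missing the change beneath it.

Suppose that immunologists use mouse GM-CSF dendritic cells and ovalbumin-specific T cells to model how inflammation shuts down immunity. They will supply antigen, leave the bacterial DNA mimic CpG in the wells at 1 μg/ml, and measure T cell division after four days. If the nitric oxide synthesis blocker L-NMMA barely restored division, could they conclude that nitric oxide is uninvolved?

Again, one mechanism is disabled, and any survivor could keep the endpoint unchanged. In these cultures, the second fastening is prostaglandin E2, another suppressor induced by CpG. Undivided T cells, like underweight aphids, don't reveal what held them back, so the team would be discarding a real cause. The vinculin case is the closer match, since both restraints are present at once.

They should compare solvent, 40 μM L-NMMA, 10 μM indomethacin to stop prostaglandin production, and both drugs, added at the outset. Together, the drugs restore more division than their separate effects would suggest. That rescue need not predict which stimulant works best in animals, where limited evidence favours the one that suppresses less to begin with. They should therefore also record division, nitrite and prostaglandin without inhibitors.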